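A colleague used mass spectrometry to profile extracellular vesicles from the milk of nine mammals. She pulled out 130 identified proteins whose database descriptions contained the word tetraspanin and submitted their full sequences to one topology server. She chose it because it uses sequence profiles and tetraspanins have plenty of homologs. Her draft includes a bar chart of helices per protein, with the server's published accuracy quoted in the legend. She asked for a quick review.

The quoted accuracy should come out of the legend. It describes a collection of dissimilar proteins, whereas related proteins can all trip the same weakness and pull accuracy down by tens of percentage points. Profiles and plentiful homologs do not prevent this.

For a descriptive chart, the simplest repair is to plot curated helix annotations, noting that many are themselves predictions. Those records will also show how many entries should have four helices and whether the word search admitted nonmembers.

For uncurated entries, she should first score several unrelated predictors on well-characterized members of each major tetraspanin branch, with any signal or transit peptides removed. She can then combine them residue by residue, weighting each by its per-protein accuracy from 0 to 1 and experimental topology by about 20. The weight behind each label, divided by the total, constrains a topology hidden Markov model. Unusual counts need inspection.

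Her server may prove adequate. Findings differ among laboratories and rest on GPCRs, so only her own check can settle it for tetraspanins.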